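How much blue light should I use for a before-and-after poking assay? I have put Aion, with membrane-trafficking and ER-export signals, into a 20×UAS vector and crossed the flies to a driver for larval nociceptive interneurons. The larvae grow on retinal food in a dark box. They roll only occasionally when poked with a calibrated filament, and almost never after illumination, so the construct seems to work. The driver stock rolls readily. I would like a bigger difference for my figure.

Your larvae roll only occasionally before you have illuminated them, while the driver stock rolls readily. More light cannot enlarge the difference when so little response is left to remove.

The likely problem is pairing enhanced trafficking with 20×UAS. Those signals reduce the expression you need, and an excess of this opsin can impair nociception without activation. Nobody knows whether dark conductance, stray light or cellular stress is responsible. An impaired line can still respond to blue light, so that response does not validate yours.

First check the box and scoring lamp for activating light. Then compare unlit, retinal-fed larvae with both parental controls and no-retinal siblings. If the deficit remains, remake the line in 5×UAS without Syn21, at the same landing site, and repeat that comparison. The evidence comes from one circuit, so the repeat matters.

When baseline rolling is normal, try 30 seconds of 460 nm at 0.08 mW/cm². In separate larvae, check that suppression lasts long enough and that 595 nm at 7 mW/cm² largely reverses it.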